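When quick cases set the time allowed, slow ones are mistaken for failures.

Morpholinos, which make cells skip an RNA segment, work within days in flat cultures. In mature lab-grown retina they can need weeks, perhaps partly because they penetrate slowly, so the familiar schedule rejects useful molecules.

Likewise, prion-infected brain slices from normal mice lose neurons months after slices that overproduce prion protein. An endpoint adapted from the faster tissue reveals no damage, although the slower tissue will eventually degenerate too.

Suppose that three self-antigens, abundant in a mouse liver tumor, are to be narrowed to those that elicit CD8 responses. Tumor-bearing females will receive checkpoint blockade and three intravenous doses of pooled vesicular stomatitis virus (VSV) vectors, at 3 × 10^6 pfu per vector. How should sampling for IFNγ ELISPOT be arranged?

Here too a ready-made timetable is on offer, and anything lagging behind it would be written off. The antiviral peak at days 7–10 stands where the flat cultures and overproducing slices did. Applying it to self-antigens risks undercounting the immunogenic ones.

The analogy cannot supply the date. As a particular fact, thinly documented and unexplained, a CD8 response to a VSV-encoded tumor self-antigen can be undetectable at this dose on day 10, yet grow to a clear positive by day 30. Make the decision about 30 days after the final dose, including blockade-only and matched irrelevant-antigen groups. Retain candidates that exceed the vector controls, and give negatives an individual test at 10^7 pfu before rejecting them.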